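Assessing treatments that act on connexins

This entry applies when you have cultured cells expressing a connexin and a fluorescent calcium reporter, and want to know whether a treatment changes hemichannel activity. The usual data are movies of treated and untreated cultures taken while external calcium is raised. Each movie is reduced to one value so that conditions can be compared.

These recordings arise because hemichannels open in low Ca2+ and briefly admit it when it is restored. The reporter also registers whatever the cell does next. In Cx26-expressing keratinocytes, a spike in the first 20 seconds gives way to a long wave, maximal at 2–3 minutes, that dominates the integral. Release from internal stores is a possible but untested explanation.

1. Limit induction of connexin and reporter to about 24 hours, as unchecked leaky channels are lethal.
2. Hold confluent cultures at 60 µM Ca2+ for 15 minutes at room temperature. Do not reduce this on the strength of a gating curve. At 20 µM the wave can disappear, taking much of the sensitivity with it.
3. For any new cell type, compare several starting levels and select the best separation between blocked and unblocked cultures. Support for the exact threshold is limited, and cells that never produce a wave may be unaffected.
4. Acquire one frame per second for a 20-second baseline, then for ten minutes after raising Ca2+ to 2 mM. The wave needs over roughly 0.5 mM, and the area levels off at 1–2 mM.
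5. Close with about 0.4 µM ionomycin, and do not reuse the culture. This peak must stand well above the other two to demonstrate an unsaturated reporter.
6. Compute ΔF = F − F0, with F0 the baseline fluorescence. Average over cells, normalize to peak ionomycin ΔF and integrate from Ca2+ addition to just before ionomycin. The result may not scale linearly with activity.
7. Establish specificity with uninduced cells, 100 µM flufenamic acid and preferably a selective blocker.
8. Inspect unblocked traces for both phases. An absent wave calls for checking initial and final Ca2+, since active channels can give small areas in the wrong buffer.
9. Use dye uptake to verify any inhibitor that sends traces below baseline, where area stops representing Ca2+ load.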